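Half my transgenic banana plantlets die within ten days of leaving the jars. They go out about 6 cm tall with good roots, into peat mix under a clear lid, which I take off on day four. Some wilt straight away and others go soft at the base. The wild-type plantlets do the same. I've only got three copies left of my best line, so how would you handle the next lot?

Keep those three in culture and multiply them before risking any. Two or three monthly cycles on MS with 3 to 5 mg/L BAP should give you around twenty, and a few should always stay in jars. Meanwhile, practise on wild types, since their deaths show that the trouble is weaning. Wilting reflects leaves that can't yet control water loss, while soft bases suggest rot in wet peat.

Loosen the jar lids for three to five days before planting. Wash off all the agar in lukewarm water, because its sugar feeds rots, and remove dead leaves. Keep the plantlets moist while you work. Use small, clean pots of fresh or pasteurised peat or coir mixed equally with perlite, and plant no deeper than the top of the roots. Water once, drain thoroughly and cover immediately.

Day four is too early to remove the lid in one go. Keep it on for a week with a brief daily airing, then open it gradually over two more weeks, going back a step if leaves flag. Aim for 25 to 28°C and about 70% shade, with bottom heat if the bench is cool. Keep the air humid but the mix only just moist, and never leave pots standing in water. A new leaf is your best sign that a plant is ready for open air and quarter-strength feed.

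Try this on ten to twenty wild types, and slice open any casualties. A firm, white base under shrivelled leaves means you need slower venting. A brown, water-soaked base means rot, so water less and use a labelled drench, such as metalaxyl-M for Pythium. Foul-smelling mush is more likely bacterial and calls for cleaner handling. If rot persists, wean in straight perlite.

Once about nine in ten survive for a month, send out your best line in two or three separate batches.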